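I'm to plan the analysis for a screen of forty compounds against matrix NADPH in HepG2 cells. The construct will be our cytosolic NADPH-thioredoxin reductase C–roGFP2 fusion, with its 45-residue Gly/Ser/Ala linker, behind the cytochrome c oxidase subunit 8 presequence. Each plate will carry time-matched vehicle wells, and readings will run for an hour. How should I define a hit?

Baseline drift is the obvious concern, but the vehicle wells will account for it. Less secure is the assumption that attaching an address moves a protein inside an organelle. Some cargoes, under some conditions, are made perfectly and never get there. I recall that in unlit leaf cells a chloroplast membrane protein can be left floating short of its membrane, probably because insertion needs a light-driven proton gradient.

My stranded protein would be the sensor, since this particular construct stays cytosolic. Any threshold would select cytosolic effects and discard compounds acting only in the matrix.

So I need a shorter linker first. For no known reason, 30 residues allow mitochondrial accumulation where 45 don't, and the NADPH response is just as good. I'll order the 30-residue Gly/Ser/Ala version and its inactive mutant, leaving stronger presequences and new compositions aside. I'll image both lengths against a mitochondrial marker. Only with the shorter sensor confirmed in mitochondria will I call hits, as reproducible shifts from vehicle that its inactive mutant doesn't share.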